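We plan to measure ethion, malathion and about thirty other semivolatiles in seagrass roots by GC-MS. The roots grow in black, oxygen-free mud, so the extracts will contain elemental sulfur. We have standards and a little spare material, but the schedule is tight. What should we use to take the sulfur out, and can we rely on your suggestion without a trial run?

Try coarse copper granules, acid-activated and rinsed, with overnight refrigeration. Don't let EPA's pesticide warning about copper powder push you straight to tetrabutylammonium sulfite. You can rely on the behavior in clean solvent: roughly 80–90% of ethion and malathion survives, and fewer semivolatiles are poorly recovered than with sulfite. Recovery and sulfur removal in root extracts aren't established, so those need a trial. Spike real extract in triplicate before cleanup, subtract a treated unspiked aliquot, and calibrate for matrix. Keep copper if recovery is adequate and the sulfur peak vanishes; otherwise, compare sulfite.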